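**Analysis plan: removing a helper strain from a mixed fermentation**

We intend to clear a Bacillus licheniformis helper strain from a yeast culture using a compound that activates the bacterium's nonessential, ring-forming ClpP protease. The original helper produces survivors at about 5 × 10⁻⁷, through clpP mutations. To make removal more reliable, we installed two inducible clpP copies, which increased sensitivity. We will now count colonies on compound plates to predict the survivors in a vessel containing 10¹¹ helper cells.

Our working assumption is that the added copies leave escape frequency unchanged. Cubing the original frequency predicts no survivors, but requires that all three genes fail. An ordinary missense change that disrupts assembly can instead draw wild-type subunits into inactive complexes, making one mutation enough. Treating such alleles as rare exceptions can also badly underestimate escape, and greater sensitivity does not exclude them.

1. We will quantify ClpP in both helpers with neither additive, inducer alone, compound alone, and both. The treated parent approximates native output, and the extra signal in the treated, induced derivative approximates added output. These treated values define dosage, because the compound may drive the stress-responsive native promoter far above the inserts.

2. We will plate 10⁷ to 10⁸ cells from independent cultures of each strain, expecting 5 to 50 colonies per plate. Frequency equals colonies divided by viable cells plated. Until this pilot shows otherwise, the vessel forecast is 10¹¹ × 5 × 10⁻⁷, or 50,000 survivors.

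3. We will measure isolates' minimal inhibitory concentrations across a broad range, using about 10⁴ cells per well so that preexisting mutants rarely distort readings. High resistance will be provisionally attributed to the most productive locus and intermediate resistance to weaker loci.

4. We will sequence each copy and its promoter separately in representatives of every class. Only isolates with all copies intact will receive genome sequencing, and we anticipate few or none.

5. We will test dominance by adding purified mutant protein to a fixed amount of wild type, from equal amounts to a fourfold excess, and measuring compound-stimulated activity. An unrelated protein will serve as the control. Distinct tags and native-gel immunoblots will reveal mixed complexes.

If escape is unchanged, we will reconsider the design before scaling up. Balancing expression is an untested remedy, and even weak copies can yield resistant mutants. Evidence for this mechanism is limited and comes from another species, so our own measurements will determine the final forecast.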